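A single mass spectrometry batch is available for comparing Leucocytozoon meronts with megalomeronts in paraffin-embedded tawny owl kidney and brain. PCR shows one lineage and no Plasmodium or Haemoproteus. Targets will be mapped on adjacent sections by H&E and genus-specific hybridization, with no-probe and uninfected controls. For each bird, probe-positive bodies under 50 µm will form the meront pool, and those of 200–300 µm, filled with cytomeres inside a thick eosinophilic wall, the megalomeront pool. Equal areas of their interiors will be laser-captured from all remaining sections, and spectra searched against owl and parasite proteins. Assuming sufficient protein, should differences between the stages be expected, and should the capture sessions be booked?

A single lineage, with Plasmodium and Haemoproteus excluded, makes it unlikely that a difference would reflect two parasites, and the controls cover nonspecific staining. Neither establishes stage, which rests on morphology. Gametocytes can be kept out of the small pool by requiring multiple nuclei, and the large bodies have the features expected of megalomeronts.

There is, however, a mimic that no analysis of this plan would uncover, because it came to light only through experiment. Ordinary meronts can accumulate inside a vessel until the whole cluster is 200–300 µm across, probe-positive, full of cytomeres and enclosed by a thick eosinophilic wall. Observations are few, so this is a real risk of unknown size. If such clusters filled the large pool, similar profiles would say nothing about megalomeronts, and any differences could reflect location or maturity.

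Booking should wait until the large bodies have been staged on a few adjacent 2 µm sections. Smooth muscle actin in the wall, supported by a cellular lining, luminal erythrocytes or branches, would identify a vascular cluster. Only bodies shown at some level to occupy one host cell with a greatly enlarged nucleus should be pooled as megalomeronts. If too few qualify, the batch should be saved.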